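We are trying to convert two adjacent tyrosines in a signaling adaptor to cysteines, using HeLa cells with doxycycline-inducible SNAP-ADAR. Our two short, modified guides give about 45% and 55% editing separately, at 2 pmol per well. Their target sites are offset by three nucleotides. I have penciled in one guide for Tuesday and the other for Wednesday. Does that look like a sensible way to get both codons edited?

Put both guides into Tuesday's mix. Separating them guards against one blocking the other, but such guides appear to release the RNA soon after editing, so the delay is probably needless.

Add doxycycline on Monday and maintain it. After 24 hours, reverse-transfect 50,000 cells per well with 2 pmol of each guide in 150 µL. Include wells pairing each guide with 2 pmol of a distant guide that also recruits the enzyme. For a protein readout, repeat the transfection on Thursday and stimulate on Friday, adjusting for your adaptor's turnover.

Sequester leftover guides with complementary DNA before reverse transcription, then calculate G/(A+G) from the Sanger peaks. Yields near your single-guide values mean you can proceed. A drop with any partner calls for dose titration, because enzyme or delivery may be limiting. Only a drop confined to the overlapping pair justifies staggering or redesign. The evidence for this approach is narrow, so those controls matter. If you need the doubly edited fraction, sequence individual amplicons.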